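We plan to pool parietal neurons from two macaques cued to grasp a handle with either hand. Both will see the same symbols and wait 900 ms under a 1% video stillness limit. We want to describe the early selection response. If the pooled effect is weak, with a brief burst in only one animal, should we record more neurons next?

Your animals will meet the same tolerance, but may behave differently inside it. An error too small to trigger rejection can still follow the instruction in one individual, and more data will only measure its consequences more precisely. Your monkey with the burst might be twitching the cued hand, so that the seemingly disappointing animal gives the truer picture.

Look at the hands next. Tiny, instruction-specific movements can pass a 1% limit and may generate brief tuning that resembles selection, although the link is only correlational. Save each hand's motion, referenced before the cue. Separately for each monkey, decode the instructed hand from accepted trials with a cross-validated linear discriminant, covering cue and delay, against shuffled labels. If only the bursting animal's motion is informative, report its burst as possibly movement-related, and base your planning claims on the other.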